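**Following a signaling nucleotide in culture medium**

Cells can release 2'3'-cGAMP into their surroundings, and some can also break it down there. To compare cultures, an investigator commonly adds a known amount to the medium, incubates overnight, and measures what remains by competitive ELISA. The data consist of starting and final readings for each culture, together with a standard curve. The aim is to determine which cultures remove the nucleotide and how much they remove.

The choice of serum matters most. Ordinary fetal bovine serum contains soluble ENPP1, whose destruction of cGAMP is easily credited to the cells. Charcoal-stripped serum might seem no better, since stripping is designed to remove small lipophilic compounds and spares most protein. Nevertheless, it can lack this activity. In medium made with it, **expect most added cGAMP to survive the night unless the cells provide active ENPP1**. It also avoids both serum starvation and the need for a protective inhibitor, which would block the cellular enzyme under study.

1. Rinse away the growth medium and replace it with medium containing 10% charcoal-stripped serum.
2. Set up wells of medium alone, and include ENPP1-expressing cells as a positive control.
3. Apply any test inhibitor 30 minutes in advance. Add cGAMP to 100 ng/mL, about 150 nM, sample at once, and sample again after about 20 hours.
4. Divide the expected concentration by the standard curve's midpoint to obtain the dilution factor. Cell-free, ENPP1-negative and fully inhibited wells should stay near the input, so a 2 ng/mL midpoint calls for 1:50, just as at time zero. Planning for near-total loss can leave these samples at least tenfold too concentrated. Include additional, smaller dilutions for ENPP1-positive or uncharacterized cells.
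5. Compute recovery, R, as final concentration over starting concentration. Cell-dependent loss equals 1 − R(cells)/R(medium alone).

Poor recovery from medium alone points to the serum lot. If loss occurs only with cells, rule out residual growth medium and see whether an ENPP1 inhibitor prevents it. In mixed cultures, macrophages may supply the enzyme even when tumor cells do not.

This practice rests on observations with one commercial product. Neither the reason for the missing activity nor an exact half-life is established, so test every new lot without cells. The stability does not extend to blood, which should be drawn directly into an ENPP1 inhibitor.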